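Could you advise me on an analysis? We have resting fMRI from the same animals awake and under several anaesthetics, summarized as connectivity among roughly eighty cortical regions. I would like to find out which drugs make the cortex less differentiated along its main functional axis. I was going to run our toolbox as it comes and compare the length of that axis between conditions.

Your toolbox's defaults, probably normalized angle similarity with 10% of connections retained, could make an active drug look inert on an atlas that coarse. Decide now to treat cosine at 10% as your main analysis, alongside normalized angle at 10%, 50% and 90%. Don't spend effort on alpha; 0.5 will do. For each version, verify graph connectedness, subtract the lowest first-gradient score from the highest, and compare each drug with waking. The case for cosine comes from limited data, so publish all four standardized effects per drug and see whether they point the same way.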